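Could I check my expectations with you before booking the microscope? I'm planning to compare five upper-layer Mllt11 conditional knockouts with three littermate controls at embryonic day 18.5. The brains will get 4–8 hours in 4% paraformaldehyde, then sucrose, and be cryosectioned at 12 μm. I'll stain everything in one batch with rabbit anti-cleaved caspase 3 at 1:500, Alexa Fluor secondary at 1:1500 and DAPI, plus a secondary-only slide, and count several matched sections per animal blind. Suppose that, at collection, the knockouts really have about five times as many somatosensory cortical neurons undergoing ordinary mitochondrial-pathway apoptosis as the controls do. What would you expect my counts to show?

I picture one of these neurons just after its mitochondria release cytochrome c. Caspase 9 activates, caspase 3 is cleaved within minutes, and the cell begins to shrink and condense its chromatin. It then carries the epitope for perhaps a few hours, until it fragments and is cleared. Your sections catch cells in that window. Clearance would matter for estimating cumulative death, but your fivefold difference is among cells dying at collection, so it should carry through.

Next the neuron goes through dissection and a short wait for fixative. Could its healthy neighbours become positive and dilute the difference? They will be hypoxic, but getting from that insult to substantial caspase cleavage generally takes much longer than a prompt dissection, particularly in the cold. Paraformaldehyde reaches embryonic cortex quickly, stopping the process and holding the cleaved enzyme in place through sucrose and freezing.

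Then I wonder whether the antibody could miss the cell. To hide a fivefold difference, it would have to fail almost completely or preferentially miss knockout cells. Four to eight hours of fixation followed by cryosectioning suits this epitope well, your dilutions are ordinary, and mitochondrial apoptosis generates exactly this target. Missing some cells in both groups would lower the counts while largely preserving their ratio. The secondary-only slide cannot demonstrate sensitivity, but naturally dying cells elsewhere in the sections, with pyknotic DAPI nuclei, provide a built-in positive check.

I would expect clearly more cleaved caspase 3-positive cells in knockout somatosensory cortex, roughly five times the control count. Controls will probably show only zero to a few per section, so the exact ratio will be noisy. Sum the sections for each animal, normalise to the area examined, and count a cluster of fragments as one cell. I would go ahead and book the microscope.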